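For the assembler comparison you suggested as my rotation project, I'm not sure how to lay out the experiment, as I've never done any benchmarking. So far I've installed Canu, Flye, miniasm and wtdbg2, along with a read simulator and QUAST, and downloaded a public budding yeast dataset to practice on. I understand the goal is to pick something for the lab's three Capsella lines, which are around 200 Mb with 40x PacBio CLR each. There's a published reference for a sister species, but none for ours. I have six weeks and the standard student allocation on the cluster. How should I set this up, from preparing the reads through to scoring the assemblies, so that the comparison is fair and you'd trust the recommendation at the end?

Give every assembler the same raw reads and resources, run each with its recommended CLR workflow, and compare after identical polishing. Avoid shared pre-correction, because the tools expect different error rates. CONSENT reads that suit miniasm can assemble badly in Canu with its correction skipped.

Spend week one scripting everything on yeast. In week two, simulate 40x from the sister reference, matching your read lengths and errors, so QUAST has a known truth. Use weeks three and four for one real line, starting Canu first because it can take days. Allow equal tuning, and give miniasm two extra Racon rounds because it lacks a consensus step.

Fix your criteria beforehand: completeness (size and BUSCO), correctness (simulated misassemblies, plus Merqury if you have Illumina), then NG50 and CPU hours. Real differences from the sister species may be biological. Rank mainly on the real line, since yeast can hide failures and simulations can reverse the order.

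Confirm the top two on the remaining lines in week five, leaving week six for overruns and writing.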